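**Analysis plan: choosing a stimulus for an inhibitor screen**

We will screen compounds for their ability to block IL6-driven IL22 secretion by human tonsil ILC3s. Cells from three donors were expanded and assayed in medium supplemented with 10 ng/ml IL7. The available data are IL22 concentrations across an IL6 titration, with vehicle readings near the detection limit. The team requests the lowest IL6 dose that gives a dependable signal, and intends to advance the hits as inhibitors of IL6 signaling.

IL7 was present throughout the titration. It can strengthen IL22 induction by IL6 while barely raising the baseline, so the vehicle-corrected curve may describe a joint response. A dose chosen from it could be ineffective alone, and compounds that block IL7 signaling could be advanced as IL6 inhibitors. This synergy rests on a single mouse lymphoma line, and our existing data cannot reveal it in ILC3s. Dose selection will therefore follow one further experiment.

1. We will wash cells from each donor thoroughly and make up all stimuli without IL7.
2. We will test 0, 1, 10 and 50 ng/ml IL6, plus a 10 ng/ml IL23 control, at both 0 and 10 ng/ml IL7. Quadruplicates require 40 wells per donor. If yields are low, we will sacrifice an IL6 dose and preserve both arms.
3. We will record IL22 and viable cell number in each well at 24 hours. If no enhancement appears and the cells remain healthy, we will also test 48 hours.
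4. For each donor and dose, we will use well means to calculate A = IL6 alone − vehicle and B = both cytokines − IL7 alone. Consistently positive B − A will indicate a more than additive response.
5. We will repeat the calculation per viable cell and check the IL23 response without IL7. A gap that vanishes after normalization points to cell number, while a failed control makes A unreliable.
6. If a submaximal dose gives a dependable A in healthy cells, we will screen at the lowest such dose without IL7, noting that priming during expansion may persist.
7. If the signal requires IL7, we will retain it. If survival requires it, we will use the lowest sufficient amount. In either case, hits will be reported as inhibiting the response in IL7's presence, and will be tested against IL7 signaling before being assigned to the IL6 pathway.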